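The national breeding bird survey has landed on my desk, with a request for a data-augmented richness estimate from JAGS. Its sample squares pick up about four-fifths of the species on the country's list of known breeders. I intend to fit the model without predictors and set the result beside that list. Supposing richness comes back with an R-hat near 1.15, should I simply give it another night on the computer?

How much of the community a survey misses matters for reading richness R-hat. In simulations fitted in JAGS without predictors, with Beta(0.001, 1) on inclusion and unseen species starting out excluded, the extreme values arise when few or no species are missed. They often exceed 1.5 and can reach infinity. With an almost complete list and a value like that, I would compare chains from opposite starts before spending more computer time.

My squares miss about one known breeder in five, though. That is far from complete, and 1.15 is nowhere near those extremes. I can treat it as an ordinary run that needs more iterations.

Accuracy is a separate matter. Real bird data fitted without predictors can give a fairly tight estimate that falls short of the truth, so the planned comparison with the national list is worth keeping.

I'll run it longer overnight, make my usual check of each trace and the community occupancy and detection parameters, and present the converged estimate next to the known total.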